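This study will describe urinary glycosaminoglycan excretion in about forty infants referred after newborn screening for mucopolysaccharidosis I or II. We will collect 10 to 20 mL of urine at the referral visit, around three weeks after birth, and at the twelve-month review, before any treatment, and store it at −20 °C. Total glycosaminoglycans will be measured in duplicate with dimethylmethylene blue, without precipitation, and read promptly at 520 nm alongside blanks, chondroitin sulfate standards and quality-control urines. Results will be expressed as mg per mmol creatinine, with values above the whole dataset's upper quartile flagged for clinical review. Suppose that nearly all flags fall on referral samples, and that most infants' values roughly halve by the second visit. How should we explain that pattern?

Let's write the result as a fraction, with glycosaminoglycans on top and creatinine underneath, and ask what happens to each in a healthy baby. At three weeks, rapid growth and tissue turnover give high glycosaminoglycan output for body size, while small muscle mass gives little creatinine. Over the first year, creatinine output rises and relative turnover slows. The ratio normally falls substantially, and a rough halving is well within what age alone can do.

Now we add the flagging rule. Forty infants give about eighty samples, so about twenty get flagged whether or not anyone is ill. If the early values run twice as high, nearly all those flags land on referral samples, marking about half the newborns. We would see the same pattern in forty healthy babies.

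Could we instead be seeing disease that settles? Untreated mucopolysaccharidosis does not resolve, and many screening referrals turn out to be pseudodeficiency or carrier states with normal excretion. An affected infant's ratio can also fall with age while staying abnormal, so the pooled cutoff could miss that child at twelve months.

We might also suspect the assay, since direct dye binding is open to urinary interference and dilute newborn urine makes the ratio noisy. That could disturb individual values, but we don't need it to explain a consistent fall of the size physiology predicts.

So we should explain the pattern as normal age dependence of the glycosaminoglycan-to-creatinine ratio, turned into flags by a cutoff that pools two ages. It shows neither early disease nor improvement. We should replace the quartile rule with age-specific reference limits for this method and report each value relative to its limit. Infants who are high for their age need dermatan and heparan sulfate measured by mass spectrometry, interpreted alongside enzyme activity and genotype.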